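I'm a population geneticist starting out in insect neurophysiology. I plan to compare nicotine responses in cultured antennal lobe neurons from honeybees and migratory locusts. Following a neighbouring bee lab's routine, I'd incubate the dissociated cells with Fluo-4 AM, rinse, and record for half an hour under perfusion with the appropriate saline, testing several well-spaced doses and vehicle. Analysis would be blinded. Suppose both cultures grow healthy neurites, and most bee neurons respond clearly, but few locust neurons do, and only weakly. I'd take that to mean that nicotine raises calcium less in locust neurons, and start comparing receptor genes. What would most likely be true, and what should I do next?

Healthy neurites make dying cultures unlikely, spaced doses limit desensitization, and vehicle and blinding cover perfusion artefacts and biased scoring. With each species in its own saline, an ionic mismatch is also a small worry. That leaves the step borrowed unchanged from the bee lab, which is the dye.

Fluo-4 AM has to enter the cell, be cleaved by esterases and then stay in the cytosol. It is also a foreign compound that cells can pump out, both before and after cleavage. Insects have multidrug and organic anion transporters, and there is no reason to assume that a locust handles the dye as a bee does. Your routine includes no transport inhibitor, and half an hour of perfusion would carry away whatever is exported. A healthy locust neuron could therefore have a large calcium rise with too little indicator left to show it. Dividing by baseline fluorescence would not rescue this once background dominates, and the later doses would suffer most.

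Would that give your pattern? It would shrink the responses and push many below threshold, producing both few responders and weak ones. A receptor difference could too, but antennal lobe neurons receive nicotinic input in both species, so widespread insensitivity in locusts would surprise me.

I think poor dye loading or retention is more likely than a truly smaller calcium response, though I am less sure whether export or incomplete cleavage would be responsible. Before comparing genes, apply ionomycin to sister coverslips of both species at the start and end of the recording period, and compare raw fluorescence above background. If the locust signal is weak or fades, improve the loading, trying probenecid or a better retained dye such as Cal-520 in both species, and repeat the nicotine series. Receptors become worth pursuing if well-loaded locust neurons still respond poorly.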